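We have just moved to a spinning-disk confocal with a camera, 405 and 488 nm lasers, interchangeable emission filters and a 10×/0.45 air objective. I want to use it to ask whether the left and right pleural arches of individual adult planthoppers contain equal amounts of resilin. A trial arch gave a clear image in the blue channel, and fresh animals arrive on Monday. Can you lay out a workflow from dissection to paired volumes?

Plan on staining the resilin with Acridine Orange. Your blue image includes chitinous cuticle, which fluoresces under 405 nm light on any confocal. That wavelength probably also excites resilin poorly, as its optimum is near 320 nm. Blue volumes could therefore reflect the symmetry of the cuticle as much as that of the resilin.

1. Process each animal's arches side by side in labelled tubes. Loosen the unfixed muscle in hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, with sonication towards the end. Proteinase K and collagenase would digest the resilin.
2. Photograph each arch on a wide-field microscope with ultraviolet illumination and a DAPI cube.
3. Incubate overnight in PBS containing 0.01 mg/ml Acridine Orange and 1% Triton X-100. Keep a spare arch unstained. Leave out Calcofluor White, which overlaps resilin's own emission.
4. Pass the arches through ethanol into methyl salicylate, after testing dye retention on one.
5. Choose filters close to 520–580 nm for stained resilin under the 488 nm laser, and 410–465 nm for cuticle under the 405 nm laser. Use the unstained arch to set a background cutoff for cuticle's weaker signal at 488 nm. Keep exposures identical between sides.
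6. Acquire planes every 2 µm, checking that deep boundaries stay sharp, since spinning disks admit more haze in thick samples. Your air lens makes the true spacing about 2 × 1.54, or 3.08 µm.
7. Segment the dye signal as resilin, then classify the remaining blue signal as cuticle. Each volume is the voxel count times the pixel area times 3.08 µm. See whether the left–right differences hold at higher and lower thresholds.

Expect one resilin region per arch. The stain is not chemically selective and has only been validated visually, so match that region to your ultraviolet photograph. If buried boundaries are doubtful, inspect 300 µm vibratome slices of a spare arch embedded in 8% agarose.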